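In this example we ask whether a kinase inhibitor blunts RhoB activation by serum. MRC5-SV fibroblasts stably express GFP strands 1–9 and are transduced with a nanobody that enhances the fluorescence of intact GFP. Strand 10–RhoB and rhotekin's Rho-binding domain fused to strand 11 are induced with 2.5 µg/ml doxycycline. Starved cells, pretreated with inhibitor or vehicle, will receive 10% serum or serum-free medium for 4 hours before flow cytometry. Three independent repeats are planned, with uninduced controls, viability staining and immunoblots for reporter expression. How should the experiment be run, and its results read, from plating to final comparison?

Fluorescence arises when GTP-loaded RhoB binds rhotekin, bringing strands 10 and 11 together to complete GFP1–9. The nanobody could conceivably create signal by acting on the incomplete fragment. However, efficient chromophore formation needs the completed barrel, including a catalytic glutamate on strand 11, which the nanobody cannot supply. Nor does it have separate grips with which to recruit the two tagged partners. It may stabilise assembled GFP, but that gain applies to every arm. To matter, background would have to swamp the serum response, which is unlikely. Uninduced cells reveal any fluorescence from nanobody plus GFP1–9, and induced, unstimulated cells set the overall baseline.

Assembly is also essentially irreversible, so GFP formed before stimulation persists. This narrows the window without reversing the comparison, provided induction takes place during starvation. Four hours allows new GFP to mature, and the result represents accumulated activation.

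Cells should be plated equally to remain subconfluent, allowed to attach overnight, then starved for about 24 hours with 2.5 µg/ml doxycycline, leaving uninduced wells alongside. Inhibitor or matched vehicle is added for about an hour, followed by 10% serum or serum-free medium for 4 hours, with drug and doxycycline maintained. All four arms are harvested together, stained for viability and gated on live singlets at fixed settings. Mean GFP fluorescence and the percentage above the uninduced threshold are recorded, and parallel wells are blotted for both reporter fusions.

Within each repeat, the serum-free value is subtracted from the serum value, separately for vehicle and inhibitor, and these increments are compared across the three repeats. A clear increment with vehicle and a consistently smaller one with inhibitor, at comparable viability and reporter expression, means that the inhibitor blunts RhoB activation by serum. Equal increments indicate no detectable effect, while an absent vehicle response leaves the question untested.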